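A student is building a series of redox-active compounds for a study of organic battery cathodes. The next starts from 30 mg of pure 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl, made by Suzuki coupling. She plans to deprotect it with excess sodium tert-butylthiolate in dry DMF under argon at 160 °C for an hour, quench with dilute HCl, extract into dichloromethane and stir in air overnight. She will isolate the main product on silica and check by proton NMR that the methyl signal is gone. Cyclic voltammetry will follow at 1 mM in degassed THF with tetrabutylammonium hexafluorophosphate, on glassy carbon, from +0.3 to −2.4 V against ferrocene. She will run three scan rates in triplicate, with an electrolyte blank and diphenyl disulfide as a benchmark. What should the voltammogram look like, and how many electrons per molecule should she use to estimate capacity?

The intended cyclic disulfide should accept two electrons as its sulfur–sulfur bond breaks. On glassy carbon, that would probably give a broad reduction, very roughly between −1.5 and −2.1 V, with reoxidation of the dithiolate at a much more positive potential. That prediction depends on the isolated compound still containing both sulfurs.

Incomplete deprotection would leave a methyl signal, so the NMR covers it. Air oxidation should readily close a dithiol to the six-membered ring, and any oligomers should separate on silica. The blank and diphenyl disulfide cover solvent background and sluggish electrode kinetics.

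The larger risk arises during heating. The methyl groups come off one at a time, and the first thiolate formed sits beside the carbon bearing the other methylthio group. At 160 °C in DMF, it could attack that carbon and expel methanethiolate, closing a five-membered ring to give a dibenzothiophene. Because this step is intramolecular and forms an aromatic ring, it may well outrun the second demethylation despite the excess reagent. The product would be symmetrical, stable on silica and free of methyl signals, so it would pass the planned check. Its voltammogram would probably be nearly empty until aromatic reduction near the negative limit, which could be mistaken for an unusually resistant disulfide. The competition cannot be predicted with certainty, but it threatens the entire 30 mg.

She should therefore take about 3 mg through the sequence first and obtain an APCI mass spectrum of the main product. The disulfide, C₃₂H₂₀S₂, has a mass of 468.1, while the dibenzothiophene, C₃₂H₂₀S, has a mass of 436.1. A parent ion for the former justifies proceeding and using two electrons, or about 114 mAh/g. If only the latter appears, that estimate does not apply, and the remaining precursor should be saved for a different deprotection.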